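A balance that omits one route assigns that route's share to another. When rehydration is calculated as drink minus urine, water lost in stool counts as kept. A rich, poorly absorbed milk drink can then seem best without hydrating anyone better. Because the omitted route differs between treatments, even the ranking is unsafe.

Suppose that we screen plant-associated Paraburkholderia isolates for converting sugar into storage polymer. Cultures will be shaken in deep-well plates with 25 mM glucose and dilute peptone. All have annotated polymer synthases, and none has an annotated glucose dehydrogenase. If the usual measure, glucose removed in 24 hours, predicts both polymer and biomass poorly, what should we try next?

This score also recognises only one route. Glucose oxidized to extracellular gluconate would, like stool water, be counted as taken in, making strong oxidizers look like hungry but inefficient producers. Unlike stool water, gluconate can be reclaimed later, so an endpoint may miss it.

Burkholderia can accumulate gluconate with no glucose dehydrogenase annotated. Treat that as a possibility in these relatives, and test it before changing the medium.

1. Keep uninoculated medium, and collect supernatants through stationary phase, especially around glucose depletion.
2. Run separate enzymatic assays for glucose and gluconate, and check for 2-ketogluconate.
3. Add the concentrations in mM to obtain S. Sugar carbon consumed is 6 × [S(0) − S(t)] mmol/L.
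4. Recalculate yields and rankings from that figure.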